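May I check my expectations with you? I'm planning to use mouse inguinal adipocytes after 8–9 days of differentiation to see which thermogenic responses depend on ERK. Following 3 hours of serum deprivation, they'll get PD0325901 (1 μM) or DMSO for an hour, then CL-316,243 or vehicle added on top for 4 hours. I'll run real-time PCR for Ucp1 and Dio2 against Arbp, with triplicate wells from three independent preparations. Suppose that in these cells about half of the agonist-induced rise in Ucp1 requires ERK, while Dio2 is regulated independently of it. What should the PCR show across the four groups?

My first expectation is that CL-316,243 will raise both transcripts, and that PD0325901 will remove about half of the Ucp1 rise while leaving Dio2 alone. Four hours is enough for both to respond to β3 stimulation.

To put illustrative numbers on it, set DMSO plus vehicle to 1. Inhibitor alone should also be near 1, provided basal Ucp1 depends little on ERK. If agonist alone takes Ucp1 to 21, the rise is 20, so agonist plus inhibitor should give about 11. Dio2 might read 1, 1, 8 and 8 in the same order. The actual fold inductions will depend on your cultures.

What could spoil that? I'd wonder whether the block lasts, because inhibiting MEK relieves feedback on RAF, and ERK activity can creep back. That would make the ERK-dependent share look smaller. But PD0325901 works in cells at low tens of nanomolar or below, so 1 μM is a large excess. It has an hour to act and stays in the medium when you add the agonist. Substantial escape within five hours is unlikely, and that exposure is also too brief to appreciably change the differentiation state of mature adipocytes.

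Then is a halving visible by PCR? It amounts to about one cycle after normalizing to Arbp, which triplicate wells should resolve. Average the wells within each preparation and treat the three preparations as your replicates. Calculate each rise on the linear scale, subtracting the matching no-agonist value, so any basal shift from the inhibitor is accounted for. Comparing within preparations also keeps differences in overall inducibility from obscuring the effect.

So I'd expect the straightforward pattern: both genes low without agonist, Ucp1 strongly induced with DMSO and about half as much with PD0325901, and Dio2 induced equally in both.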